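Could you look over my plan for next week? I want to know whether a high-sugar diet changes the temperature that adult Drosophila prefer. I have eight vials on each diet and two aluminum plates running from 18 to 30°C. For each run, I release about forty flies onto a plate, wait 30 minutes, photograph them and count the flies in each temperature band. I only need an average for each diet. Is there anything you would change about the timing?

Keep your 30 minutes. A wait that long becomes wasteful when flies are tested one at a time, because a lone fly settles in about three minutes and can be scored with a single reading. You are releasing forty together, which is the kind of assay the customary 20–30 minutes belongs to. Quick settling by solitary flies does not justify shortening it.

1. Let both plates equilibrate, and keep the lighting steady, the room near 25°C and the humidity at 50–65%.
2. Test during the same two hours each afternoon, since flies choose warmer places as their light period advances.
3. Run the two diets side by side, swapping plates between rounds. With handling, three rounds will fit in a session, so your sixteen vials need three days.
4. Photograph at 30 minutes as planned, clear the plates and recheck the gradients.
5. For each run, multiply each band's midpoint temperature by its fly count, add the products and divide by the total count.

Compare the diets using those run means, with each vial as one replicate.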